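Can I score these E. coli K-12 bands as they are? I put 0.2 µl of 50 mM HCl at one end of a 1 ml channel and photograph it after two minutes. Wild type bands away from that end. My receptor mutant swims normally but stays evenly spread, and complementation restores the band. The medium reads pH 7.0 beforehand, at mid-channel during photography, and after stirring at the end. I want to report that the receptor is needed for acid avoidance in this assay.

Compare your pH readings first: they stay at 7.0, so go ahead and score the bands. Endpoint assays become ambiguous when the added acid lowers pH throughout the chamber, because a mutant that can still flee gradients may then fail to band. That situation calls for filming the immediate response to a tiny source. Your dose mixes to only 10 µM, and the background holds, so your cells are responding to a local gradient. Compare independent cultures as usual and report that the receptor is required for acid avoidance under these conditions.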